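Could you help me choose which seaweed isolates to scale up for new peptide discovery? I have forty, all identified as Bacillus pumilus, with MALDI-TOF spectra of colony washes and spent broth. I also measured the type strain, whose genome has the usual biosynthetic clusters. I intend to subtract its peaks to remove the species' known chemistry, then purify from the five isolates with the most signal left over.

First, add a chemically confirmed pumilacidin producer to your references and process it beside the isolates. The type strain can have the pumilacidin cluster without showing the product. Subtracting only its spectrum could leave a whole family of familiar compounds at the top of your discovery list.

Next, build each reference entry from what that particular strain demonstrably makes. Compare LB, tryptic soy and glucose–glutamate cultures over roughly 8–72 hours, washing cells with 50% acetonitrile containing 0.1% trifluoroacetic acid.

Match washes with washes and broth with broth. Pumilacidins occur chiefly in the washes, as peaks 14 Da apart around m/z 1050–1150, so negative broth cannot rule them out. Broth commonly contains bacillibactin at 883.4, 905.4 and 921.4, which you should count as one known compound.

Finally, remove medium peaks, group the +22 and +38 Da adducts, and confirm known families by fragmentation. Rank isolates on what remains, calling those peaks unassigned until characterised. A handful of references cannot cover a species, so check compound databases before purifying.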